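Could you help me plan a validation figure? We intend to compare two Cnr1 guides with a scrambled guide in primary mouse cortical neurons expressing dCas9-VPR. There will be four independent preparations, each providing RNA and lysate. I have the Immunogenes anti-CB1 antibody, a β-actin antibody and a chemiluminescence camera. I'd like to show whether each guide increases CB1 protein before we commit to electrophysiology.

Your blot's signal will come from antibody binding at two positions, a dominant band near 33 kDa and a fainter one near 45 kDa. Activation raises the upper band about two- to fivefold and produces no clear change in the lower. They may be differently glycosylated or spliced forms of CB1, though nobody knows why only one responds.

Quantifying the dominant band could therefore make you discard a working guide. Adding the two also shrinks the effect, since tripling a band that carries 15% of the signal lifts the sum just 1.3-fold. Results are mixed across labs, so the plan includes checking the pattern in your neurons.

1. Confirm by qPCR that each guide raises Cnr1 mRNA.
2. Blot twofold dilutions of scrambled and activated lysates, for example 40, 20, 10 and 5 µg. For each CB1 band and for β-actin, find conditions where halving the load halves the signal. Saturation can make a strong band seem constant.
3. Run the four preparations under those conditions, with scrambled controls on every membrane. Use different exposures for the two bands if necessary.
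4. Measure the 45 and 33 kDa bands separately, subtracting local background. Try the 45 kDa band first as your primary readout.
5. Divide each signal by its lane's β-actin, then by the mean normalized value of the same band in the scrambled controls.
6. Plot both fold changes for each guide, labeled by apparent mass, even if one stays at 1. Don't describe the upper band's change as total CB1.

If only one band rises, confirm with the Cayman anti-CB1 antibody, which detects the increase in activated cultures without the doublet. If neither rises despite higher mRNA, try that antibody before concluding that protein is unchanged. Take forward whichever guide gives a confirmed increase.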